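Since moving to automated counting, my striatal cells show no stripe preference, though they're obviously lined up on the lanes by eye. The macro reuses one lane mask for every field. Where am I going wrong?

The reused mask is almost certainly the problem. Lanes shift and tilt between fields, so a fixed mask samples both lane types and averages a real preference towards chance. Overlay it on the lane channel in five or six fields to confirm the mismatch.

1. Make a mask for each field from its own lane channel. In Fiji, blur with a sigma of 2 to 5 µm, correct uneven illumination, apply an Otsu threshold and fill small holes. If the lanes are faint or unlabelled, draw them by hand with the cell channel hidden.
2. Assign each cell by its nuclear centroid, since outlines often straddle borders.
3. Compare the fraction of cells on the lanes with the fraction of area those lanes cover, because chance is only 50% when the areas are equal.

If the mask fits but the result stays flat, look at the detected objects. Crowded nuclei on the preferred lanes may be merging or exceeding your size limit, which watershed splitting usually fixes. Also check that bright lanes are not bleeding into the nuclear channel and being counted as cells.

Validate against blind manual counts of about ten fields, including control stripes, and have the macro save an overlay for every image. Your existing images should only need reanalysing.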